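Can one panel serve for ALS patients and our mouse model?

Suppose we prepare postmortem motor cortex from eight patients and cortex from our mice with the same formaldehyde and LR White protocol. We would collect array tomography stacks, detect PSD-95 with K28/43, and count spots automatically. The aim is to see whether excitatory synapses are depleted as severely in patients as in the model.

Best answer: A quick count would wrongly show that patients had lost almost every excitatory synapse. K28/43 works in mouse cortex but yields only sparse, nonspecific labeling in human autopsy cortex, for reasons nobody has established.

Before automating anything, stain patient and known-good mouse ribbons of 70 nm sections in one batch. Include your clone, an independent PSD-95 antibody and a synapsin antibody. Genuine spots adjoin synapsin and usually appear in at least two successive sections. Nuclear staining and lipofuscin don't count.

Retain your clone only if the PSD-95 antibodies agree at synapses in both tissues. If neither works in patients, look into preservation and processing. If yours is the only failure, test the sibling clones K28/37, K28/74 and K28/77 on patient sections. Each labels both autopsy and mouse cortex, with no established winner.

Whether they recover the densities seen in surgical tissue is unsettled, so judge disease effects against unaffected autopsy donors. Then stain all the humans and mice with the same verified clone.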